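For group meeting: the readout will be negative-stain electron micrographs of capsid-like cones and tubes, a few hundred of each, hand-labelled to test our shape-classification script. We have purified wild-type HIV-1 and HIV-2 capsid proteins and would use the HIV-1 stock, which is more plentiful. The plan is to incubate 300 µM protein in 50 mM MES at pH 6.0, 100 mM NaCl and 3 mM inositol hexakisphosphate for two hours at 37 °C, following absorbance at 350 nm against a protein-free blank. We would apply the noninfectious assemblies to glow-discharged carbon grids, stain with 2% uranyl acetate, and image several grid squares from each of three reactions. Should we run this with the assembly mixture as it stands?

I need recognisable cones and tubes in useful numbers, so the first issue is whether this mixture suits the chosen protein. Low-salt assembly with inositol hexakisphosphate relies on the polyanion binding the rings of positive charge in the central pores of capsid hexamers and pentamers. Wild-type HIV-1 capsid has those residues, and pH 6 with concentrated protein favours its assembly. I couldn't assume the same window for HIV-2, but we aren't using that stock. At 3 mM, the ligand is in tenfold excess over monomer, so it won't be depleted, and 100 mM NaCl is far below the molar salt used to drive mainly tubes.

Could the mixture favour cones so much that tubes run short? I expect tubes to be the minority. At about 1,500 subunits per cone, 300 µM protein could make roughly 10¹¹ particles per microlitre, so even poor conversion leaves plenty. A grid square offers a couple of thousand square micrometres. At just one particle per square micrometre and 2% tubes, a dozen squares would hold around 500 tubes. An uneven mixture would cost imaging time, and we don't need equal proportions.

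Next I think about the stain. Uranyl can precipitate with phosphate compounds, but the buffer is MES, the ligand is only millimolar, and ordinary blotting and staining remove most of the free solution. Uranyl acetate also fixes protein assemblies quickly. Drying may flatten them, which would matter for native dimensions, but tapered and parallel-sided outlines should remain distinct, and the script will be judged against human labels of the same images.

Absorbance at 350 nm can't distinguish aggregates from proper assemblies. It only follows the reaction, though, and the micrographs decide what gets counted. Sampling several squares from three reactions also keeps one odd patch of stain from defining the test set.

None of this gives me a reason to alter the recipe. We should run it with the HIV-1 stock and the assembly mixture as it stands.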